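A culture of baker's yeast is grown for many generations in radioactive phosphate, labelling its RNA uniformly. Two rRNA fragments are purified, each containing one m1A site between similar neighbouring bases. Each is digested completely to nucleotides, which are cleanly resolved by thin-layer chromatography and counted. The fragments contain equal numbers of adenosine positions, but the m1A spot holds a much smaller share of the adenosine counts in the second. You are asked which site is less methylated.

**When would a weaker m1A signal fail to show lower methylation?**

It fails when sites are compared by reverse transcription stops and mismatches. The enzyme copies some m1A correctly, hiding a share that can differ despite similar neighbours.

**Does that apply here?**

No. These nucleotides were counted directly, without copying, and uniform labelling makes them equally detectable wherever they came from.

**How should you compare the sites?**

Divide m1A counts by the sum of A and m1A counts, then multiply by the fragment's adenosine positions. The second site is less methylated, just as it appears.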